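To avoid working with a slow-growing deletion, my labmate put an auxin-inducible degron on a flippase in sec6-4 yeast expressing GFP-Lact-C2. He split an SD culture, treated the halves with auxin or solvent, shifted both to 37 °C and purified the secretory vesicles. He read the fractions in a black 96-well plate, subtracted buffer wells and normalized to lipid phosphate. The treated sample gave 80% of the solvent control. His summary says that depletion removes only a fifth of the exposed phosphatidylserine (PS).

The detail that stands out is the SD medium. Vesicles from cells grown in it can carry substantial Lact-C2 fluorescence even when they contain no PS. Buffer wells miss this signal because it travels with the vesicles, and splitting one culture leaves it in both halves, where it pushes their ratio toward one.

He should repeat the experiment with a PS-free sec6-4 cho1Δ strain expressing the same probe. All cultures should get SD with 1 mM ethanolamine, and the new strain should receive both treatments. After reading everything at one gain and normalizing to phosphate, he should calculate (auxin sample − cho1Δ with auxin) / (solvent sample − cho1Δ with solvent).

The background may approach two-thirds of the control, in which case his reading would mean a loss of about 60%. Evidence for that level is limited, so only his own measurement belongs in the formula. He should report the spread across independent preparations, which subtraction widens, and state that the calculation assumes a linear response and equal background between strains.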